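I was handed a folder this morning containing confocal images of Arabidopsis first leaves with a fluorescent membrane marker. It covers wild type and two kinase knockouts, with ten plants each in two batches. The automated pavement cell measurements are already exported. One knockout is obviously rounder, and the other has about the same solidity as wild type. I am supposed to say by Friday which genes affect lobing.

Ordinarily I would compare plant means from the export, but those describe only cells the program managed to outline. If it struggles with sprawling, deeply indented cells, the rounder knockout would stand out while a more-lobed one could pass for normal. Extra images would repeat that error.

I don't know how strong this effect is with our marker, and the evidence behind it is narrow. I'll start by viewing overlays and tallying omissions and splits by genotype.

Most of my week should go to independent tracing. I'll mask the filenames, run a line from corner to corner, and trace all whole, sharp cells it touches, about 80 per genotype per batch. That gives me area, solidity (area / convex hull area) and circularity (4π × area / perimeter²).

Are the traced cells absent from the export larger or more lobed than those present? Do the two methods give different genotype effects across plants? Either answer being yes means I report the traced values. I'll call the second knockout unaffected only if their confidence interval rules out a change worth caring about.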